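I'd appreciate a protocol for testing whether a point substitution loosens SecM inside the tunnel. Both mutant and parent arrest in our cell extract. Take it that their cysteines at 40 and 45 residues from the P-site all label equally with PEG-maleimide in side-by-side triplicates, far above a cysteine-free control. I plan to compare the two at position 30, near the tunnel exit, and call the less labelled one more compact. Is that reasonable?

Yes, go ahead. Such comparisons go wrong when constructs reach different plateaus outside the ribosome, because an extended SecM chain can then label less than a compact one at an exposed site. In that case you would map where each falls from its own plateau. Your outer positions show that both chains have levelled off at the same height, with plenty of signal. Dividing both readings by that shared number would leave their order unchanged.

Here is how to run it.

1. Prepare the parent and mutant with their only cysteine 30 residues from the P-site. Bring along the cysteine-free control, plus known compact and extended chains with a cysteine at the same distance, so that you can see what each state looks like.

2. Translate everything in parallel, in triplicate, under the conditions used for your outer positions. Both constructs arrest, so you have no need to truncate the messages unless a reference fails to stall. In that event, end them all at the arrest site with no stop codon.

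3. Isolate the ribosome complexes and keep them cold. You want to measure chains that are still held in the tunnel.

4. Add 5 kDa PEG-maleimide to 1 mM and leave the tubes on ice for two hours. Quench for ten minutes in 100 mM DTT before preparing the gel samples.

5. Separate modified from unmodified chains and quantify both bands. The labelled fraction is the modified band divided by their sum.

6. Compare the raw fractions directly, judging the difference against the variation among replicates and placing both beside the references.

A more compact chain draws position 30 further into the tunnel, where the bulky reagent reaches it less easily. If the replicates overlap, report no detectable change at this site. If the mutant labels clearly more than its parent, conclude that the substitution makes the chain less compact.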